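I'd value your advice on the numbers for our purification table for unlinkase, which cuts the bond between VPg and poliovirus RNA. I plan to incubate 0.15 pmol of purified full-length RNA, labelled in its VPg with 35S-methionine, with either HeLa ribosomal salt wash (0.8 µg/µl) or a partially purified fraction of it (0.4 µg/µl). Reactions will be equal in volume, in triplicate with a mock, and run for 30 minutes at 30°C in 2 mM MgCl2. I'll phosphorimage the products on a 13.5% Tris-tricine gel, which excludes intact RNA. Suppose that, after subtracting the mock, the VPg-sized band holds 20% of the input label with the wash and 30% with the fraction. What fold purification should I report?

Fold purification is the ratio of specific activities. The wash releases 0.030 pmol of VPg and the fraction releases 0.045 pmol, in the same time and volume. The fraction therefore gives 1.5 times the product from half the protein, a ratio of 3.

If that figure proved wrong despite clean mocks, the first suspect would be the identity of the band. Ribonucleases in the extract could trim the RNA down to VPg carrying a few nucleotides, letting label enter the gel without cleavage of the tyrosyl-RNA bond. An extract-free mock cannot reveal this. If half the wash signal were spurious and the fraction were clean, the true purification would be sixfold. However, mimicking free VPg requires a cut within the first few of roughly 7,500 nucleotides. Limited digestion mostly leaves large fragments that stay in the well or smear above VPg, and even short remnants alter the charge and mass of such a small peptide. Digestion extensive enough to supply much of a discrete VPg band is the less likely reading, and RNase A-digested and RNase T1-digested substrate lanes would show where those products run.

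The other concern is substrate depletion, which makes endpoints underestimate the faster reaction. At 20% and 30% conversion, this effect is small. Even assuming first-order kinetics, the corrected values are 0.223 and 0.357, giving 3.2-fold rather than 3.0-fold.

The table should report about threefold purification relative to the ribosomal salt wash. The specific activities are 0.030/(0.8 × V) and 0.045/(0.4 × V) pmol per µg per 30 minutes, where V is the volume in microlitres to which those protein concentrations apply. Yield is a separate entry that requires the total protein in each preparation.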